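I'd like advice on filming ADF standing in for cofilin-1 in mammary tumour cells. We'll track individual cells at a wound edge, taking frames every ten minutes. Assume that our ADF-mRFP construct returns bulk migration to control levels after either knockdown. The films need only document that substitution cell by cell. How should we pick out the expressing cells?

The obvious marker is the fusion's own fluorescence, which means relying on an altered protein. Appendages can cost a protein some of its abilities: three HA tags nearly silence the human TRPM2 channel's peroxide response, although it reaches the surface normally. Likewise, tagged ADF can rescue its own depletion yet fail to replace cofilin-1, falsely suggesting that the two aren't redundant.

That mistake needs a failed cross-rescue, however, and on your assumption the construct works after either knockdown. Whatever the tag may cost, enough function remains, and a successful rescue by a fusion does show that it can substitute.

So use the red signal you already have. Select red cells in the first frame, track them, and compare their speeds with those of unrescued knockdown cells and undepleted controls. You don't need another construct.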